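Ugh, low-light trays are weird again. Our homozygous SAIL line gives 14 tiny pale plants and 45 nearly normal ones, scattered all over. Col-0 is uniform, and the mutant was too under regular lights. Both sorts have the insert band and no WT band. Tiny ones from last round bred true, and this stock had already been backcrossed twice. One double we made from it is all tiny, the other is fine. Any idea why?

Most likely a second, recessive mutation is segregating in the stock and only shows in low light. Your 14 of 59 is almost exactly a quarter, the tiny plants breed true, and both classes are homozygous for the known insertion. One double presumably inherited and fixed the extra mutation while the other missed it. Two backcrosses can easily leave one behind, particularly if it's linked.

The first suspects are another T-DNA, since SAIL lines often carry several, and a large rearrangement right beside the known insertion. Versions with and without a rearrangement can give identical bands, and backcrossing would rarely separate it from the insert. Next is an untagged deletion or point mutation. Any of these could cause the phenotype alone or by enhancing your mutant, which determines whether your gene is involved at all.

To find out, cross a tiny plant to Col-0, score about 200 F2s in low light, and genotype the tiny ones for your insertion. If a quarter are tiny and the insertion segregates normally among them, the other mutation acts alone. If about one in 16 is tiny and all of those are insertion homozygotes, you need both mutations. A quarter tiny, nearly all homozygous for the insertion, means linkage, as expected for an adjacent rearrangement, and you'd need recombinants or complementation to separate the effects. Cross a tiny plant to the tiny double as well, since an all-tiny F1 supports a shared cause.

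If you want the culprit's identity, sequence pools of about 30 tiny and 30 normal siblings, and ask for T-DNA junctions and deletions as well as SNPs. Check read depth for several hundred kilobases either side of the insertion, since a homozygous duplication doubles it. If the cause is linked, get long reads from both doubles, because a clean result from one won't clear the other. Freeze tissue from these trays now to start the pools. TAIL-PCR is cheaper but only finds tagged mutations, and Basta won't help in this stock because every plant already has the known insert.

To clean up, save seed individually from a dozen nearly normal plants and test about 30 progeny each in low light. Roughly a third of the families should give no tiny plants, and those become your stock. Rebuild the tiny double from one, and confirm any remaining mild phenotype with an independent allele.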